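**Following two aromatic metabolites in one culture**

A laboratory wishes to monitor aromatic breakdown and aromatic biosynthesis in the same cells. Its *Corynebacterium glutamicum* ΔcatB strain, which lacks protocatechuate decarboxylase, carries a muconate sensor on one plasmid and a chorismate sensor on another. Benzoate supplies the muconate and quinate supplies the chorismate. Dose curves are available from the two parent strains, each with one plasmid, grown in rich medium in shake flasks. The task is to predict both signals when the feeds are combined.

The pathway map suggests that quinate is irrelevant to the muconate channel, since it cannot become muconate. A quinate-only control appears to agree. Nevertheless, expect the mixture to be brighter than benzoate alone, even with only 0.1 mM quinate. Fluorescence depends on uptake, regulation and physiology as well as on the route to the ligand, so the essential measurement is the combined feed.

1. Titrate each precursor in the final strain, because carrying both sensors can narrow their ranges. Choose unsaturated doses and follow growth. Benzoate above about 1 mM can depress signal and cell density.
2. Prepare biological replicates with no precursor, benzoate (A), quinate (B) and both. Read both channels, preferably by flow cytometry, which separates cell brightness from cell number.
3. From mean muconate-channel fluorescence, calculate E = (F_AB − F_B)/(F_A − F_none). This is the benzoate response with quinate divided by the response without it. Independence gives 1, and an excess beyond replicate variation indicates enhancement. Then lower the quinate dose stepwise.
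4. Repeat with the muconate sensor alone. Expect the enhancement to remain, because it does not need the other reporter.
5. Delete qsuB and repeat all four feeds. QsuB directs quinate carbon into the protocatechuate branch of the β-ketoadipate pathway, whose catechol branch receives benzoate. Without it, the mixture should match benzoate alone in the muconate channel.
6. Recalibrate both sensors in the mutant. The benzoate response should change little, whereas the chorismate response to quinate rises, probably because more carbon stays in the shikimate pathway.
7. Quantify muconate by HPLC or LC-MS before equating brightness with production.

Knowledge of this effect rests on fluorescence from one precursor pair in one organism in rich medium. The cause could be regulatory crosstalk or a metabolic benefit, and the size must be measured in each setup.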